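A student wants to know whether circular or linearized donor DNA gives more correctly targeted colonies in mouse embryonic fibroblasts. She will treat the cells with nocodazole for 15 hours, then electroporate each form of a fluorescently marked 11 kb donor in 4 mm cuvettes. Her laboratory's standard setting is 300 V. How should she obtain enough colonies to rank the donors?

What is wrong with using the standard setting? It risks leaving too few colonies. In one mouse fibroblast line, large-plasmid electroporation at 300 V kills most nocodazole-pretreated cells, while most withstand 250 V.

How should she check, given that labs disagree? She should give equal portions of one pretreated culture, floating cells included, the same DNA and either 300 V, 250 V or no pulse. The next day she should count live fluorescent cells and compare survival with the unpulsed portion.

Which setting should both donors get? They should get 250 V if it yields more live fluorescent cells, and otherwise 300 V.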